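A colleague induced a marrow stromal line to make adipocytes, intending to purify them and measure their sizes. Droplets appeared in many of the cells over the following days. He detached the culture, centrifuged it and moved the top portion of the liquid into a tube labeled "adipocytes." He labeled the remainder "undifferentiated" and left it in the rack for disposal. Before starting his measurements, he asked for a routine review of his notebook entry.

Most people would skim first, as he did, because that works for adipocytes isolated from tissue. With cultured cells, however, the tube awaiting disposal may contain the product. In OP9 induced for six days, the pellet should be expected to span all stages, around 7–40 µm, with many cells exceeding 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can instead give floating adipocytes. No one knows why, and the evidence for pelleting is qualitative and largely from OP9.

He should rescue that tube and search both portions for nucleated cells rich in lipid, judging maturity from cell width and droplet form. At the next harvest, he should hold back a mixed sample before spinning and compare its counts and diameters with the pellet's. If cells over 30 µm are missing, he should look higher in the tube and watch for free lipid from burst cells.

A true floating layer can be collected and washed. If the adipocytes sediment, or he needs particular diameters, he should sort them gently by size.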